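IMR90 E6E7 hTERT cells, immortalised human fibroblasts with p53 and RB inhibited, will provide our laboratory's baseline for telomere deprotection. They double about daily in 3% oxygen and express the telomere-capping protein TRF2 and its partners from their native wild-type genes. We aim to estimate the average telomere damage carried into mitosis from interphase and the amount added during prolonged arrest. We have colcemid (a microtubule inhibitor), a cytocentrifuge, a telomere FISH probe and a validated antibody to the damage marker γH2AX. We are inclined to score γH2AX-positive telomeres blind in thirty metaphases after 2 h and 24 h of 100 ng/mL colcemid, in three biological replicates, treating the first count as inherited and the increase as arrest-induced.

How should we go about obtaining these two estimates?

With a daily doubling, roughly 3 to 4% of the cells enter mitosis each hour, so two hours of colcemid should give us plenty of metaphases. Those cells will have been arrested for only about an hour on average. Deprotection takes several hours to develop in cells with normal TRF2, and nothing here weakens that protein or its partners, so the short treatment should add little to the damage brought in from interphase.

The long treatment collects cells continuously, which means that time in arrest will range from almost nothing to a full day. Steady entry would put the mean near twelve hours, somewhat less if the earliest arrivals die or slip out of mitosis. That is still around ten times the exposure of the early sample. The mixture would matter if we wanted an hourly rate, but we want the average added under a prolonged treatment, which is what it supplies.

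We might also wonder whether later arrivals bring more damage with them, inflating the difference. However, 24 hours covers only about one cycle, leaving little time for a cell to slip, replicate again and return to mitosis, even with p53 and RB inhibited. Telomerase offsets shortening and 3% oxygen limits oxidative damage, so the inherited burden should be similar at both harvests.

As for counting noise, we have ninety metaphases per condition. If the standard deviation between cells were two foci early and eight late, the standard errors would be about 0.2 for the baseline and 0.9 for the increase. Variation between cultures will widen these somewhat, but an increase of several foci should remain distinguishable, and blind scoring protects against a shifting threshold for positives.

We can be fairly confident in going ahead as planned. We should cytospin both samples, combine γH2AX staining with telomere FISH and score thirty metaphases blind in each of the three replicates, taking the 2 h mean as inherited damage and the increase at 24 h as arrest-induced.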